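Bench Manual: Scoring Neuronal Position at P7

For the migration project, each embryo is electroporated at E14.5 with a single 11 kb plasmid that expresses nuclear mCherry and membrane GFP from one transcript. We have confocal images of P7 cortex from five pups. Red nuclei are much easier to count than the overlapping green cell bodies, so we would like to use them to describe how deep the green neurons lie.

1. Note that both colors come from one plasmid, because this determines whether red can stand in for green. With separate plasmids of unequal size, the larger favors later-born, superficial neurons, while the smaller also labels deeper ones, probably by penetrating farther from the ventricle. Here both genes travel on the same molecule, so delivery cannot separate them.
2. Measure each red nucleus's distance from the pia as usual, since those nuclei represent the green population.
3. Summarize depths by pup, because animals are the replicates.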